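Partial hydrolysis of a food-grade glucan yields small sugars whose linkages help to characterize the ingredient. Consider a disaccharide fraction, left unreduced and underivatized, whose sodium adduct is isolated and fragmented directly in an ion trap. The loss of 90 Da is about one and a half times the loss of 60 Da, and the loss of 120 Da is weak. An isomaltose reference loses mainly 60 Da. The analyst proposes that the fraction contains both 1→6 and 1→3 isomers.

A hasty report of a mixture can be wrong when the ion was made by cleaving the 3-arm from a 3,6-branched residue, because a pure 1→6 linkage then gives losses of 60, 90 and 120 Da near 4:6:1. An intact disaccharide ion, however, has had no branch removed in the trap. The ordinary 1→6 reference of about 5:3.5:1 is therefore the correct one. The 90 Da loss clearly exceeds that reference but lacks the fivefold dominance of pure 1→3, so the analyst should proceed to report a probable mixture.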